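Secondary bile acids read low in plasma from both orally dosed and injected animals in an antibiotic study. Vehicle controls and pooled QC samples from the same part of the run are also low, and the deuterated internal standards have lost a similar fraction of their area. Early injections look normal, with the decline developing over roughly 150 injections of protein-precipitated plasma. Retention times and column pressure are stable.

This is most likely progressive loss of MS sensitivity as plasma residue fouls the source. Low QCs and internal standards point to the measurement, and stable retention and pressure argue against a failing column or pump. Calculate analyte to internal standard ratios first. If QC ratios stay within about 15% of their early values and peaks remain above the quantitation limit, the data are probably usable, particularly for analytes with their own labeled standard.

To find the cause, inject a fresh neat standard and compare it with its response before the run. If it is low, clean the spray shield and cone or transfer capillary, inspect the electrospray needle, and retest. If cleaning doesn't restore the signal, infuse tuning solution, since continued low response suggests contaminated ion optics that may need service.

The next candidate is phospholipid buildup on the column, which can suppress ionization without changing pressure. Suspect this if direct infusion gives normal signal but injections stay low. Monitor the m/z 184 product ion in positive mode to see whether lipids overlap your peaks. Flush to waste with isopropanol/acetonitrile for 30 minutes at reduced flow and replace the guard, changing the column if that fails. If neat standards and a freshly extracted QC both look normal, check the waiting extracts for precipitation or adsorption.

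For the next batch, use phospholipid removal plates after confirming bile acid recovery, divert the first minute and the wash to waste, and hold at high organic for two to three minutes per injection. Reduce injection volume if sensitivity allows. Randomize groups, run a pooled QC every eight to ten injections, and keep batches to around 80 until you know the response holds.

Reinject any samples bracketed by failing QCs, along with fresh calibrators and a few early samples for comparison. Don't count late nondetects as antibiotic depletion, because the lowest concentrations disappear first as sensitivity falls.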